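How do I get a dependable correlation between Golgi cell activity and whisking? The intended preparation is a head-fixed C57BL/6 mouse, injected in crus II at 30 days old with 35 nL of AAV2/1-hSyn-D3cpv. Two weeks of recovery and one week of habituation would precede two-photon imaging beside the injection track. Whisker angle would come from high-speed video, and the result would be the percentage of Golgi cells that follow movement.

Check the calendar first. Interneurons near this injection are ready by days 3–4 and usable until about day 6. Axons bleb 2–3 days afterward, and cells die over another 2–4 days. A percentage obtained at three weeks could therefore describe only survivors. The damage is known from appearance alone, so the fraction lost and the onset of faulty signaling are unknown.

To extend imaging to roughly day 12, inject 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus. Implant the window 24 hours later. This only postpones the damage.

Confirm the timing for Golgi cells with each virus batch. Give two or three mice the working dose and two or three a tenfold dilution. From day 3 until three days past your original end date, take stacks every 2–3 days, looking for blebs and missing cells.

Keep your original schedule if the working dose is harmless, or dilute if only the dilution is healthy and bright enough. Otherwise, use mannitol and try the untested schedule of habituating before surgery and finishing by day 10. If blebs come sooner, stop 2–3 days ahead of them.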